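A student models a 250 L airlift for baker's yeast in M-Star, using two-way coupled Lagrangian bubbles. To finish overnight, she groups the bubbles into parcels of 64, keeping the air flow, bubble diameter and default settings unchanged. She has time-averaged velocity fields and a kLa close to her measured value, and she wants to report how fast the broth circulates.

1. How hard does each parcel push?

It exerts N^n times one bubble's force, where N is the bubble count and n is the third-law coupling exponent. With M-Star's customary default of 0.5, 64 bubbles push like eight, roughly halving circulation.

2. Why does kLa look right?

Sluggish liquid retains bubbles longer, adding interfacial area and masking the error.

3. What should she change?

She should check n, set it to 1, and confirm velocities against individual tracking. This works at pilot scale, although industrial models can become unstable.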